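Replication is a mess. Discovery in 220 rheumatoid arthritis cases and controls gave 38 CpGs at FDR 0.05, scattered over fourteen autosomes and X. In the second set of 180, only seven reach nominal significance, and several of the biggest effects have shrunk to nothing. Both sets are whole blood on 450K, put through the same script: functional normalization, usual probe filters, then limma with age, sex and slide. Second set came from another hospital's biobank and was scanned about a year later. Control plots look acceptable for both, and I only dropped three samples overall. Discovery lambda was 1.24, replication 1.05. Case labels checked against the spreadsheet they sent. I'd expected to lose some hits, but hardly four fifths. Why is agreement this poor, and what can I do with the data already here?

My best bet is confounding by blood cell composition, which your model omits. Rheumatoid arthritis and its treatment shift neutrophil and lymphocyte proportions, and that shift can differ between hospitals. The higher discovery lambda fits, though it doesn't prove it.

I'd work through these in order:

1. Estimate cell proportions with minfi's estimateCellCounts, compare cases with controls in each set, and refit with five of the six fractions. If the 38 discovery effects collapse, composition is the likely explanation.
2. Compare the cohorts on smoking, methotrexate, steroids, disease duration and control recruitment. Adjust or stratify where possible, using AHRR cg05575921 as a proxy if smoking records are missing.
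3. Allow for winner's curse, which inflates discovery effects and leaves 180 samples underpowered. Seven hits exceeds the two or so expected by chance, so plot the effects against each other and check their directions.
4. Check case status against conversion plate, array row and leading principal components. Add covariates or surrogate variables as needed, though complete confounding cannot be corrected.

Then fit the same adjusted model in both sets and meta-analyze, checking heterogeneity and analyzing X separately by sex. Any new hits will need independent replication. If little survives cell adjustment, report the original signal as largely compositional.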